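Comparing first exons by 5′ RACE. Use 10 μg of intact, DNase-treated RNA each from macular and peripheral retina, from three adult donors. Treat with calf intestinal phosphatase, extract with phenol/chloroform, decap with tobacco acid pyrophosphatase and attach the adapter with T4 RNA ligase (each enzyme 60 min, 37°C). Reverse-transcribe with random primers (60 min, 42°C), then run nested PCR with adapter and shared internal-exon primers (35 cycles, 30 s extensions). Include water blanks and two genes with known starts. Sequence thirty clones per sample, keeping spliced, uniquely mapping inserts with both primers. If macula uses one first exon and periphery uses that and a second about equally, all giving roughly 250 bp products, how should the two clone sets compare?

My first question is whether a second first exon could be manufactured by the method. Broken RNA offers false 5′ ends, but phosphatase removes their phosphates so that they cannot ligate. Extraction then removes the phosphatase before decapping exposes a ligatable phosphate on previously capped RNA. Incomplete reverse transcripts lack the adapter and should not amplify, while requiring spliced, uniquely mapping inserts with both primers excludes most mispriming and genomic products. A few fragments may escape, but they would usually look like scattered truncations of the known exon. To mislead me, artefacts would have to produce the same distinct, spliced exon in about half the peripheral clones from three donors while sparing macula. That is very unlikely, especially if the two known starts come out correctly.

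I also wonder whether amplification could hide one form. Ligation has sequence and structure preferences, and nested PCR can magnify differences in efficiency. Here, though, both products share primers and are about 250 bp, comfortably within a 30-second extension, and 10 μg of intact RNA should supply many starting molecules unless the transcript is very rare. A modest skew is plausible, but even a twofold bias would leave about ten of thirty clones representing the disfavoured exon. Losing it altogether would generally take a bias well beyond tenfold, which nothing here suggests.

I therefore expect essentially all macular clones to carry the shared first exon, and the peripheral clones to divide about evenly between that exon and the second, each spliced to the common downstream sequence. With thirty usable clones, that means about fifteen of each, with roughly ten to twenty being ordinary sampling variation. Start positions may vary somewhat within each exon, as is normal for promoters. Seeing this pattern across donors would support regional use of an alternative first exon, with clone proportions giving an approximate measure of abundance.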